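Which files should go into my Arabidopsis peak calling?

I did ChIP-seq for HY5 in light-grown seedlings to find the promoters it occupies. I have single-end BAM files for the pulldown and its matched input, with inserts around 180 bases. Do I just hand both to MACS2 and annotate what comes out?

Make two lists first. Use `--nomodel --extsize 180 -q 0.05` for both, and omit `-c` from one. Input replaces the ChIP's own local background estimate, so where it runs low, noise can pass, sometimes giving several times more peaks. Support for this is narrow and comes from liver, so judge your seedlings directly.

Take the calls found only with input. Compare their summits with flanking ChIP coverage, and their G-box frequency with matched random regions. Convincing extras justify the input. Flat, motif-poor extras mean annotating the no-control list after deleting obvious input pileups.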